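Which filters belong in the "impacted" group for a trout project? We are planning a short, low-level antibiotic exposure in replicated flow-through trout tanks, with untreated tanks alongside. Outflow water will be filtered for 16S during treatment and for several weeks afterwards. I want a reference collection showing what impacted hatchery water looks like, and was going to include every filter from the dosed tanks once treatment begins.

Check the dates before including them. In cold, rapidly flushed carp tanks, a low-dose shift can take two weeks to become clear and shrinks to near its pre-dose level after a clean week. Expect that your collection could likewise pick up ordinary-looking water, and establish the timing for trout yourself.

Use at least four tanks per group and freeze all the filters. Sequence baseline, end-of-treatment and one-week washout samples first. At equal read depth, compare each date's treated-to-control Bray–Curtis distances with its control-to-control distances, and look for taxa that remain depleted.

If the end-of-treatment water separates clearly, make it the core of your collection. If it does not, you have no confirmed impacted reference yet. If washout water retains excess divergence or depleted taxa, file it as "recovering" and sequence later dates. If it falls within the control range without those losses, file it as "no detectable disturbance". Keep exposure history alongside these labels, and admit earlier filters only when they pass the same check.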